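Aptamer sensors are meant to detect small molecules through the refolding of DNA strands. Screen strands at one temperature, though, and a useful one may bind silently, probably because that temperature has already folded it.

Platelet testers face something similar. Calcium-containing diluent beats plain saline in rested, citrated blood activated with the peptide TRAP, but apparently loses minutes after collection. Nobody knows why. In both cases, the chosen setting helps pick the winner.

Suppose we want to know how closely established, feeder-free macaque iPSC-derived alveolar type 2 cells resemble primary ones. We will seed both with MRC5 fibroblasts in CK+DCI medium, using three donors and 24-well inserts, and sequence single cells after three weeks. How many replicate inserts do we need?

Before counting, notice that unlike cells share one environment, which will understate whichever it suits less. Fibroblasts are our temperature, and three weeks is our delay. Human primary cells need MRC5 in this medium, but human iPSC-derived cells lose SFTPC within a week, and some turn KRT17-positive. If macaque cells follow, replication will only make an understated resemblance look precise.

So pilot one week with and without fibroblasts, measuring both markers. Unless identity holds in coculture, benchmark the derived cells feeder-free. Start primary cocultures about 21 days before capture and derived cells about seven, adjusting until confluence matches. Then estimate your replicates from variation under those conditions.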